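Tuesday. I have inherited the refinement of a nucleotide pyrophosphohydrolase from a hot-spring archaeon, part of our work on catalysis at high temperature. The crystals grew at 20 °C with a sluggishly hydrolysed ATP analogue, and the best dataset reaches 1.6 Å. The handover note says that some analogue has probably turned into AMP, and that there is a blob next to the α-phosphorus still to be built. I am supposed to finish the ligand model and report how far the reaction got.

Ordinarily I would soak in AMP and borrow its coordinates, but that could give me a relaxed phosphate with no oxygen in the blob. I might then reject a mixture and talk myself into a pentacovalent intermediate. Growing crystals with rapidly cleaved ATP could mislead me in the same way.

What I need is AMP born from this analogue in this lattice. It may still sit as inversion left it, with the incoming oxygen on the attack axis. Missing metal and leaving-group density would not mean that it had relaxed.

So I will reproduce the original drops and leave them alone, with no extra analogue. Phosphorus NMR at 20 °C should give me a rate constant k, and I will spread harvests around 3/k and later. Once omit maps lose the β- and γ-phosphates, I can build the remaining phosphate from scratch in several crystals. That pose goes into the inherited model at 1 − q, with substrate occupancy q judged from the leaving group and both phosphates tetrahedral.

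I am extrapolating from one enzyme, and my AMP might relax or diffuse out. I will still do the soak, to see whether the poses differ.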